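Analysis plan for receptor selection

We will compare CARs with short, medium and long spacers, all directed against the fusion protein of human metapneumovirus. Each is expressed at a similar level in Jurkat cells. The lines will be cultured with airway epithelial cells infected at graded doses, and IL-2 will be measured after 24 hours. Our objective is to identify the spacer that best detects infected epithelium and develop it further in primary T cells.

We will not select a spacer on IL-2 alone. Free virions carry the fusion protein and increase with infection dose, so that ranking could reward sensitivity to particles. Whether these receptors respond to particles is unknown.

The first analysis will therefore use wells lacking epithelium. Each line, at 50,000 cells per well, will receive purified virions at 0, 0.5, 2 and 8 infectious units per cell for 24 hours. Parental and irrelevant-CAR cells will serve as negative controls, and anti-CD3/CD28 as the positive control. Virus-induced IL-2 seen only with antiviral CARs will be classified as virion recognition.

Supernatant genome counts from RT-qPCR at every dose will allow matched comparisons with cocultures. We will make no subtraction, because additivity cannot be assumed. For virion-responsive receptors, coculture IL-2 will be reported as arising from either or both antigen sources.

Final selection will rest on lysis of infected epithelium by primary T cells carrying each CAR, relative to non-transduced controls, on a day when unpermeabilised staining confirms surface fusion protein.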